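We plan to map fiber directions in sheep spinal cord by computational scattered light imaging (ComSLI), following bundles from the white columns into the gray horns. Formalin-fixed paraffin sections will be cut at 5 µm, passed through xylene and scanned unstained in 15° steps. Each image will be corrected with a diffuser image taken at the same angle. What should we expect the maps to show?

Uneven illumination is the obvious worry, but your diffuser correction takes care of that. I would look instead at the step that changes what surrounds the structures you want to see. Scattering arises where refractive index changes, so removing a surrounding material can remove contrast, and the faintest structures vanish first.

Your xylene bath removes paraffin, which probably heightens the contrast around fine fibers. I suspect you will get convincing white matter and noisy horns, with bundles seeming to stop at the boundary when they really continue.

In brain, sections still in paraffin give orientations in both white and gray matter. Dewaxing drops gray matter into the noise, and staining brings back only some of it. The evidence is thin and may not carry over to cord, so check by scanning one section before and after xylene. Dry it below the wax's melting point, clean the bare glass, and set the exposure on the waxed section, holding it constant across angles. If cord behaves like brain, the horns should show clear intensity peaks about 180° apart in wax and lose them afterward. In that case, scan the whole series before dewaxing.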